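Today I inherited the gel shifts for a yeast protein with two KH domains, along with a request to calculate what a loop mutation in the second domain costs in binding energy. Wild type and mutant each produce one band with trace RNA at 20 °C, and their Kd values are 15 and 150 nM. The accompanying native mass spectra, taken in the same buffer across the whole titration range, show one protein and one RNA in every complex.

I would hesitate if the mutant's band might hide several proteins, as can happen when knocking out a domain makes a self-associating protein multimerize. Then the Kd ratio would mix binding with assembly. But the spectra already establish matching 1:1 complexes throughout these titrations, so I have no reason to add a sizing run.

I will use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. At 293 K, that is 0.582 × ln(10), or about 1.3 kcal/mol. I will send that value with the uncertainty propagated from both fits.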